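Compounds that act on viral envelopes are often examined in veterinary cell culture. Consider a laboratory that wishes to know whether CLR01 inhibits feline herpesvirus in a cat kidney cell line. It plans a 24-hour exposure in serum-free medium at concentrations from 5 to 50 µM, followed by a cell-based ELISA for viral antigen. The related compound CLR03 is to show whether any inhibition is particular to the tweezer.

Establish a separate tolerated range for each compound before choosing the paired doses. The reason comes from human foreskin fibroblasts in serum-free MEM, which tolerate 50 µM CLR01 but lose metabolic viability within a day above approximately 17 µM CLR03. Kidney cells may have different limits. Matching doses without checking risks a control that itself reduces the ELISA signal, concealing part of the inhibition.

On a single plate, test vehicle and both compounds at 5, 15, 25, 35 and 50 µM, using the intended medium and duration. Record MTT signal and the number of nuclei. Accept doses that meet a predetermined standard, for example 90% of vehicle by both measures. A fall confined to MTT requires a second, independent viability method before that dose is used.

Continue to measure viability during the infection experiment, because unchanged antigen levels do not guarantee healthy cells. Base specificity on equal concentrations within the shared range, which may prove to be the whole series, and report any tolerated CLR01 doses beyond it against vehicle only.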